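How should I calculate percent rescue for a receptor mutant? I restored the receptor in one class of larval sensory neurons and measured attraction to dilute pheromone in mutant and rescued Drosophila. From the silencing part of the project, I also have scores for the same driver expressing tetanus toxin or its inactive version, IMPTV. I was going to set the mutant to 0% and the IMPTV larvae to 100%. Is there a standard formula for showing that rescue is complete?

Use 100 × (R − M)/(B − M), where R is the rescued mean, M is the mutant mean and B is the mean of larvae with a working receptor that express neither toxin.

The choice of B matters most. Larvae expressing IMPTV sometimes respond at a level between non-expressing and silenced animals, even though the protein cannot cut synaptobrevin. Substituting their score would shrink your denominator and could make partial rescue look complete.

Run the mutant, rescued and baseline larvae together, at one dose and in matched backgrounds. UAS-TNT combined with the driver's empty landing site gives a baseline that also serves your silencing experiment. Score each plate as (time on pheromone − time on control)/total time, and resample plates within genotypes to get an interval for the percentage.

Include the IMPTV and TNT groups to see whether IMPTV falls short under your conditions. It may not, but only a small gap with a narrow interval would support that. If you cannot collect B, report R − M and say that recovery to normal remains untested.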